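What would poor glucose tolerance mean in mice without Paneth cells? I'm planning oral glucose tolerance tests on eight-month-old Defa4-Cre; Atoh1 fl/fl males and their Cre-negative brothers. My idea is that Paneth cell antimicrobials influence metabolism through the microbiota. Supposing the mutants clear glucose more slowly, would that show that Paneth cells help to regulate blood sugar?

Count enteroendocrine, goblet and tuft cells first, in the small intestine and colon of both genotypes at eight months. With age, this cross loses all its small intestinal secretory lineages, although colonic specification is preserved. Your males will probably lack the small intestinal cells that release incretins, which could affect glucose tolerance directly. Use chromogranin A, Alcian blue/PAS and DCLK1 for the three lineages, plus lysozyme for Paneth cells. If only Paneth cells are missing, credit them. Otherwise, attribute the slower clearance to secretory cell loss in the small intestine.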